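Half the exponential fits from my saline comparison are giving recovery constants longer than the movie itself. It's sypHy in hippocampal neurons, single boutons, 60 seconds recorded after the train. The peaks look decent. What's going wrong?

Most likely the fits are poorly constrained. Single boutons are noisy, and if a trace hasn't flattened by 60 seconds, the time constant and offset trade off against each other, however good the peak is.

Average the boutons from each coverslip and overlay the salines. If the averages recover, with a time constant of roughly 15 to 30 seconds at room temperature, the problem is the fitting. Fit those averages from the end of the train, fixing the plateau at baseline only where full recovery supports it.

If the long values cluster in one saline and its average stays high, recovery really is slow and the movie is too short. Record for three to five minutes at 0.5 to 1 Hz. A brief pH 5.5 wash will quench reporter stranded on the surface but spare vesicles that haven't reacidified.

If both salines show odd tails, look for focus drift, boutons leaving their regions or changing background. Register the movies, subtract local background and check an unstimulated recording.

For the data you already have, report the fraction of the peak remaining at 50 to 60 seconds, with coverslips as your replicates. Don't discard the boutons with long fits, because that could remove the very difference you're testing.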